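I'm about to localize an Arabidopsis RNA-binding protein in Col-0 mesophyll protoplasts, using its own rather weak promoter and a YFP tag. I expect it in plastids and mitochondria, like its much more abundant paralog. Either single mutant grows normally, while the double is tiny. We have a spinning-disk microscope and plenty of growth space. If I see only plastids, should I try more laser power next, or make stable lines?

Your mutants suggest that the two proteins cover for each other, and you'd be viewing the rarer one with the commoner one still in place. That can leave one of the rarer protein's destinations invisible. We have only one pair's worth of evidence for this, and no explanation.

In your case, Col-0 supplies the full amount of paralog, so you could miss a mitochondrial pool and give up a correct hypothesis. Both of your options leave that paralog there. The pool can stay unseen with the plastid signal saturated, and stable native-promoter lines may give no visible fluorescence at all.

Use your growth space for the paralog's single knockout, since the tiny double would be hard to interpret. Verify it, then transfect your existing construct into knockout and Col-0 protoplasts on the same day. Add a Col-0 sample with the fusion under UBIQUITIN10, to ask whether abundance limits detection. Image about 24 hours later with a mitochondrial marker, keeping settings identical between genotypes. If mitochondria light up in both added samples, you have good support for dual targeting.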